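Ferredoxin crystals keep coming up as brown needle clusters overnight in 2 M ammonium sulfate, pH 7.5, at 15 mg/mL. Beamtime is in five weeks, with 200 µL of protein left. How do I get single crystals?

Your best bet is microseeding into lower ammonium sulfate, because overnight clusters suggest too much supersaturation. Freeze half the protein in small aliquots as a reserve, and keep the needles for seeds.

1. Set up 1.4, 1.6, 1.8 and 1.9 M ammonium sulfate at pH 7.0, 7.5 and 8.0, with protein at 7.5 mg/mL. Twelve drops of 1 µL plus 1 µL use just 6 µL of your stock.
2. Crush a cluster in 50 µL of its reservoir solution and make serial tenfold dilutions in the same solution.
3. After overnight equilibration, streak seed the clear drops, starting with the thousandfold dilution. Dilute further if you get showers, and raise the salt if nothing grows within a week.
4. If they remain needles, try an additive screen or 4 °C. If that fails by week two, seed into a sparse matrix screen to find another crystal form.

Spin the protein before each setup, and watch the colour. Fading suggests iron-sulfur cluster loss, in which case set up anaerobically.

Aim to freeze by week four, testing mother liquor with 20 to 25% glycerol on spare crystals first. Freeze a few of the thickest needles broken from your clusters too, and ask about a microfocus beam with helical collection, since one may be enough for a dataset.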